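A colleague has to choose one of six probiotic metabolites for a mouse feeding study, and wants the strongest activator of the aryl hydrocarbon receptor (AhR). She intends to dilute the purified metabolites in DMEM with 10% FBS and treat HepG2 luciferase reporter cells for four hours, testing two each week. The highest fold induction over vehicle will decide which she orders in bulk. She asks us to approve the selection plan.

This plan could select whichever metabolite is tested in the week with the lowest background. DMEM without serum drives at least one HepG2 AhR reporter to about 200–300 times its PBS level, and keeping bottles dark does not prevent it. FBS at 10% cancels anything from a third to nearly all of that signal, so her denominator may shift substantially between weeks.

She should replace the medium for the four-hour treatment with calcium- and magnesium-free PBS on one plate and neat adult human serum on another. Agonists still work in both, against a lower baseline. Each plate should carry all six metabolites, vehicle and a known agonist in triplicate, with induction calculated against that plate's vehicle.

Both plates are needed because the leader in one fluid can fall behind in the other, and a poor performer in PBS may be much stronger in serum. She should then check the ranking by CYP1A1 qPCR.

Hold the bulk order, and place it for the metabolite whose lead is best supported across both fluids and the transcript.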